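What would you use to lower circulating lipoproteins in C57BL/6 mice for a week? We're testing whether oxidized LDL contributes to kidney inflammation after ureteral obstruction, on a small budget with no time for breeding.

I'd use ezetimibe, about 10 mg/kg daily by gavage, starting three days before surgery. It's cheap and well tolerated, but expect a small drop, because chow-fed C57BL/6 mice carry mostly HDL and little LDL. Statins barely lower their cholesterol.

1. Pilot it against vehicle in four mice each. Non-HDL cholesterol confirms the drug acted, but require a fall in oxidized LDL per mL too. Dot blot equal volumes of antioxidant-protected EDTA plasma with E06, an antibody against oxidized phospholipids.
2. If the drop is too small, price an ApoB antisense oligonucleotide or siRNA. These lower LDL further but cause fatty liver.
3. 4-aminopyrazolopyrimidine is the cheap classic, but its toxicity would confound a week of kidney inflammation. It can also leave total oxidized LDL unchanged, because the remaining LDL is more oxidized. Whether the other drugs do this is uncertain, hence the pilot.

Include sham and vehicle groups, and stain kidneys with E06, since lowering lipids alone won't implicate oxidized LDL. Purchased LDL receptor knockouts, with and without ezetimibe, would give a bigger contrast without breeding.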